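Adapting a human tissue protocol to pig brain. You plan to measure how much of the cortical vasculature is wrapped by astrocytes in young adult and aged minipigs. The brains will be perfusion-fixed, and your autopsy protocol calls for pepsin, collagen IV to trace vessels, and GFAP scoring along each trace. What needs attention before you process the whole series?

Make sure the traces will include all the vessels. In adult rat cortex fixed by perfusion, collagen IV is very often dim or undetectable along GFAP-rich stretches, even with pepsin. Tracing skips those stretches, although the remaining network may look convincing. Whether minipigs share the problem is unsettled, so begin with a pilot.

Stain spare sections of both ages for GFAP, collagen IV and an endothelial marker that remains unbroken after digestion. Follow vessels through z-stacks in the endothelial channel. Record the collagen-negative fraction of GFAP-rich and GFAP-poor segments, matching depth and diameter.

If you find breaks, try tracing from an independent label first, confirming in pig tissue that it is continuous and leaves GFAP staining intact. Choose carefully: in mice, tomato lectin given through the circulation can miss roughly two-fifths of vessel area, and fluorescent gelatin perfusion shrinks the GFAP-positive area. A cold-perfused fluorescent dextran–acrylamide cast avoids both problems in mice, making it a reasonable candidate.

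Carry over the human protocol only if the pilot shows uninterrupted collagen IV at both ages.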